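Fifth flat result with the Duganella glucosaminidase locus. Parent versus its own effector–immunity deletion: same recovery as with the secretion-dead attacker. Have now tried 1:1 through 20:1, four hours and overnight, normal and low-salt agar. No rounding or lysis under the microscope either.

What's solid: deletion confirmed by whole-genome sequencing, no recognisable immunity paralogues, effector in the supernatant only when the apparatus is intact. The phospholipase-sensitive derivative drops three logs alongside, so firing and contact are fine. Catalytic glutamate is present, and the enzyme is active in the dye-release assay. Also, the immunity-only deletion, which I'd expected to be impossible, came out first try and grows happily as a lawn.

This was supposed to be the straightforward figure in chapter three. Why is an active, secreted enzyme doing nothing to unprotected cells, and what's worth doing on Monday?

Your cells probably aren't unprotected. A delivered, active wall enzyme can spare its producer's species even without the immunity gene, and your healthy immunity-only deletion points that way. Your best chance of a figure is a different prey.

On Monday, start on expressing the effector with a periplasmic signal peptide in E. coli on low-salt medium, with and without the immunity gene. That tests susceptibility. To show delivery, start removing the attacker's phospholipase and any other antibacterial effectors, keeping their immunity genes, since their killing of foreign prey would mask yours. With the glucosaminidase also gone, it should still secrete but kill no more than the secretion-dead strain. Residual killing suggests a missed effector, and if secretion suffers, use catalytic mutations instead. Then compare this attacker with and without the glucosaminidase against E. coli carrying empty vector or the immunity gene. Try a few environmental isolates if E. coli resists too.

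Why Duganella resists is a separate question. One candidate is its wall, through O-acetylation or N-deacetylation. Dye release on another species' peptidoglycan wouldn't reveal that, and alkaline dye labelling can strip O-acetyl groups anyway.

If time allows, make sacculi from Duganella and E. coli, keeping the pH just below neutral. Compare digestion by turbidity or reducing sugars, with and without mild alkali pretreatment. If Duganella walls become digestible only after alkali, O-acetylation is the likely shield, so look for patA/patB homologues to delete in your target. If they stay resistant, look for a deacetylase and get muropeptide analysis.

If untreated walls digest well, suspect an unrelated periplasmic inhibitor, efficient repair or too small a delivered dose. Express the effector with a signal peptide in your pair deletion, alongside a glutamate mutant. Toxicity there would point to dose or delivery.

I wouldn't run a sixth self-competition, as the five you have already belong in the chapter as evidence of tolerance without cognate immunity.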